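Three days after a week in concentrated hydroxyurea, young liver flukes are growing again. Yet their dividing cells remain scarce, possibly because they have died. Demand that a stem-cell gene rebound after washout, and you may reject a real one. Ending a heavy treatment need not give you back the system you began with.

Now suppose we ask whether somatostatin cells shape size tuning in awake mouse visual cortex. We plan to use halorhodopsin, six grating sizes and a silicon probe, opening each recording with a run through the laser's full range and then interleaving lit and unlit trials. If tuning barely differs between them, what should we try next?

That opening run is our heavy treatment, and the unlit trials are our washout. We are assuming recovery, though what's at stake here is network stability rather than cell number. In auditory cortex, strong interneuron silencing can abolish sensory responses and leave activity irreversibly bursty. If visual cortex follows suit, both trial types inherit the change, probably shrinking their difference, and we wrongly dismiss these cells.

The risk is unquantified and labs disagree about bright light, so test this suspicion before reaching for a stronger laser. Take unexposed mice and record spontaneous and visual activity before any laser light. Give brief pulses without gratings, starting dim, and keep the first intensity that clearly raises spontaneous firing. Judge by spikes, since brightness isn't silencing strength. After calibration and at the end, verify that unlit firing rates, burstiness and responses match your first recording.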